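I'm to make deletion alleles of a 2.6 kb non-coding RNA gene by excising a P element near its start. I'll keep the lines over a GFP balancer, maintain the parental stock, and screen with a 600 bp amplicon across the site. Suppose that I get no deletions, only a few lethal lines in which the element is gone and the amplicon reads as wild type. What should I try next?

Before repeating the crosses, I should notice that I'd be clearing a whole gene on the strength of the small part where it was cut. That assumes that damage always begins at the cut. Repair can probably restore the join while making an error farther along, and a local test would report nothing.

My amplicon sees only about 300 bp each way, whereas remnant-free P excisions can carry indels of a few bases 1–2 kb off. Their frequency isn't known, but by writing the lethals off as background mutations I could be discarding the alleles I was asked to make.

So I'll keep them and sequence more widely before blaming another locus. I'll take DNA from nonfluorescent embryos and tile the whole transcript and promoter, going at least 2 kb each side of the insertion. Every product gets sequenced, since a gel won't reveal a couple of missing bases. The parental stock and background strain get the same treatment, and any change unique to a mutant gets a fresh PCR. Meanwhile I'll cross each lethal to a spanning deficiency. Complementation would point elsewhere. Failure would send me on to transgenic rescue, and to a wider window if the sequence is unchanged.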